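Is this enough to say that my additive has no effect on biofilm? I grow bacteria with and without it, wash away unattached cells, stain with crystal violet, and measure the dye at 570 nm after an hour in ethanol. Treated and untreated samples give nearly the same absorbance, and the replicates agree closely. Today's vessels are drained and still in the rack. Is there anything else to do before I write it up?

Most people would run a t test and perhaps add replicates, but neither can detect dye that is still on the vessel wall. An additive can make a biofilm hold crystal violet more tightly, so a layer that bound more dye may release the same amount into ethanol.

Check your drained vessels against white paper. Then give every one, including controls and those that look clean, 10% (v/v) acetic acid at the volume you used for ethanol. Cover the whole stained area, elute for an hour, and read at 570 nm against the acid. If color persists, repeat for all groups until readings approach the blank. Run uninoculated vessels with and without additive as blanks.

Report both fractions. To add them, make standards in each solvent and calculate dye mass as blank-corrected absorbance × dilution factor × volume / standard-curve slope.

Call staining unchanged only if the confidence interval for the difference in totals rules out an effect you would care about. Until then, you know only that ethanol-extractable dye did not detectably differ.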